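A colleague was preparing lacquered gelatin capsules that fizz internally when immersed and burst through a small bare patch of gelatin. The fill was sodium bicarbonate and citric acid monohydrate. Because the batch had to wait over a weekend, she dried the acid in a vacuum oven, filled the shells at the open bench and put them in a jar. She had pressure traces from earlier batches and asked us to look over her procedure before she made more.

Skip the oven. Little water crosses the lacquer, so the acid's own water helps generate gas. Wet gelatin appears to weaken steadily, so a slower capsule bursts at lower pressure. Expect drying to cost more than half. Instead, mix, fill and heat-seal into foil at 15–19% relative humidity, then store at room temperature without desiccant. Pressure should hold for about three days, although firing slows. If drying proves necessary, also cover the body and outlet with enteric polymer and let pressure build in gastric fluid first. Evidence is limited, so compare fresh and stored traces.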